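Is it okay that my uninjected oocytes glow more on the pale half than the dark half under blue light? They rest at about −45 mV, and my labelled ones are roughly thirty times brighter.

Yes, that's normal. Yolk and other cell contents fluoresce under blue light, and melanin in the dark animal half absorbs both the excitation and the emission, so the pale vegetal half looks brighter. A resting potential of −45 mV is also healthy for uninjected oocytes.

With labelled cells thirty times brighter, autofluorescence is only about 3% of your signal, so go ahead and record. Face the dark pole towards the objective for the lowest background, and keep the orientation and illumination the same between cells.

If you're using a reactive dye, put a few uninjected oocytes through the same labelling too. They show how much brightness comes from dye attached to things other than your protein, which is the background to subtract.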